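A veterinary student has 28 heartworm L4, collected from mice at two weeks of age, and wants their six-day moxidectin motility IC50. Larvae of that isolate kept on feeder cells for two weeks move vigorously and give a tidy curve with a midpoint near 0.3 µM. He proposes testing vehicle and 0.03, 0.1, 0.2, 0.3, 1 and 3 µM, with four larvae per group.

**What will he probably see?**

He will see little paralysis, because host-reared larvae may require tens of micromolar.

**Why is the tidy curve a poor guide?**

Cultured larvae move well but are underdeveloped, which probably explains their much greater sensitivity.

**Which doses should replace his?**

He should reach two to three logs above the cultured IC50, using matched vehicle and 0.3, 3, 10, 30, 60 and 100 µM, provided these stay dissolved. Evidence for the gap's exact size is sparse, so he should test cultured larvae alongside.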